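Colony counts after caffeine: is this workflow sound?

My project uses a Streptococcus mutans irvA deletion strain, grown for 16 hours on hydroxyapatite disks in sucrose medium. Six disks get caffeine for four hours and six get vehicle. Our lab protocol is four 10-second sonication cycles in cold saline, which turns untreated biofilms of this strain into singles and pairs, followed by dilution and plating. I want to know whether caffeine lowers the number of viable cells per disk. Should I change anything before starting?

The detail that matters is the irvA deletion, which is present on all twelve disks. It means your lab protocol is suitable.

With an intact stress pathway, a few hours of caffeine can make a sucrose-grown biofilm much harder to break apart. Stress induces the surface lectin GbpC, which seems to tie cells to the surrounding glucan. Sonication that suffices for controls then leaves aggregates, and the resulting low counts look like killing. In that case you would find the shortest sonication that disperses the toughest treated sample and use it throughout. However, the caffeine response depends on irvA, and biofilms lacking it disperse normally after exposure. You have no reason to build a longer routine.

Proceed as follows:

1. Rinse every disk in the same way to remove caffeine and loose cells.
2. Transfer each to the same volume of ice-cold saline.
3. Run your four cycles with cooling pauses, alternating between caffeine and vehicle tubes so that waiting times are balanced.
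4. Mix, prepare tenfold serial dilutions, and plate duplicates.
5. Incubate everything together and count plates carrying about 30 to 300 colonies.
6. Calculate CFU per disk as mean colonies × dilution factor × suspension volume ÷ plated volume.
7. Take log10 of each disk's value. Subtract the caffeine mean from the vehicle mean and give a confidence interval, treating disks as the replicates.

You can read a decrease in the ordinary way, as fewer culturable cells remaining on the disk. As with any endpoint count, that could reflect slower growth, detachment or death, so harvest some extra disks at the start of exposure if you want to know whether the population actually shrank. State the conclusion for the deletion strain, since that is what you tested.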